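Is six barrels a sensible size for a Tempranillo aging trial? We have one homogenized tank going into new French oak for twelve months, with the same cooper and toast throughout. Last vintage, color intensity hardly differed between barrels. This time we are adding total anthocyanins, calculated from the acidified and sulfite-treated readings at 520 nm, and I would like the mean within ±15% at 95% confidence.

Your anthocyanin number is what remains after scaled sulfite-resistant color is subtracted from total color in acid. As aging polymerizes the pigment, those quantities converge, so small differences between barrels become large relative to the remainder. Color intensity can have a coefficient of variation (CV) near 3% while this estimate has one of 30–50%, even with a single cooper.

Solve n = (t × CV/15)², with t at n − 1 degrees of freedom, and round up. A planning CV of 37% calls for about 26 barrels. Six would give ±39%, and repeating the assay cannot remove differences between barrels.

Don't order twenty more or give up on anthocyanins yet, though. HPLC and pH-differential assays can show CVs around 3–10%, and at 10% about five barrels meet your goal. Support for those lower values is sparse, and the reason for the gap is unknown. Draw separate samples from similar year-old barrels, run your assay and one alternative on each, and size the trial from the CV of the assay you choose.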